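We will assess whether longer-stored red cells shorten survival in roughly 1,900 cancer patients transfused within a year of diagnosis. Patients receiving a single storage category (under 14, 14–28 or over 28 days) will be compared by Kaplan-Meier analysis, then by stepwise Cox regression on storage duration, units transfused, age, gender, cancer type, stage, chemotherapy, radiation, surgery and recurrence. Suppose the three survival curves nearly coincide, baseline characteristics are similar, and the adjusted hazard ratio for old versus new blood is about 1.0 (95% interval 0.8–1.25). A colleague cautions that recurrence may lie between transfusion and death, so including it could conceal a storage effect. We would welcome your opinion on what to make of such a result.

Kaplan-Meier and ordinary Cox comparisons were built for cohorts whose groups and covariates are known when the clock starts, as in a treatment trial. Your cohort departs from that in two ways, since both recurrence and the full transfusion history emerge during follow-up.

Your colleague is right in principle about the first. If old blood shortened survival by promoting recurrence, adjusting for recurrence would pull its hazard ratio towards one. But the harm would still show in the Kaplan-Meier curves, which adjust for nothing, and yours nearly coincide. Concealing it there would require the old-blood group to have a better underlying prognosis by just enough to cancel the harm. Similar baseline characteristics argue against that, as does the way blood banks issue units, largely by inventory and compatibility. Refitting without recurrence, with storage forced into the model, should change little.

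The second departure is that belonging to a single storage category depends on later transfusions, and patients must survive long enough to be transfused at all. This could distort the comparison if transfusion timing or exclusions differed substantially between groups. However, everyone here was transfused, the same restriction applies to all three groups, and nothing described suggests such an imbalance. Counting survival from first transfusion handles the waiting time. The restriction's likelier consequence is that heavily transfused patients, who tend to receive mixed ages of blood, are underrepresented.

I would take the result as it stands: there is no evidence that longer-stored red cells shorten survival in these patients, and adjustment for recurrence does not explain that finding. Report the model without recurrence as your estimate of the total effect. The interval argues against a hazard increase much above 25%, while leaving smaller effects in either direction unresolved.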